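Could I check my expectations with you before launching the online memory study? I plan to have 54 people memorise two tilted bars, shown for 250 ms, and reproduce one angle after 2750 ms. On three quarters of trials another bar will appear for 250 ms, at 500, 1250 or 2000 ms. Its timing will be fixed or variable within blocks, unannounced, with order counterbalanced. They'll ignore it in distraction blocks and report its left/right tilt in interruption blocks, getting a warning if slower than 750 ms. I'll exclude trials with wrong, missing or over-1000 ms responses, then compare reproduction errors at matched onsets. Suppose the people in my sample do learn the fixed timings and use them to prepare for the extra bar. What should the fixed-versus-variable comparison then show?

Let's follow a participant through one trial. We encode two angles, hold them, and wait for a bar that may disturb them. In a fixed block, once we have learned the timing, there is a three-in-four chance of it arriving at one known moment. We can stabilise the memories beforehand and get ready either to suppress the bar or to judge it. In a variable block, we have to spread that preparation across three moments.

Could we seem to protect memory simply by neglecting the tilt task when its timing is predictable? We would have to give up appreciably more of that task in fixed blocks. Yet the warning keeps us responding promptly, wrong, missing and very slow responses are excluded, and knowing the onset should make the judgement easier. A trade-off would show up as slower or less accurate tilt responses in fixed blocks, which we can check before exclusions. The opposite is more likely, and neglect of that task could not explain a benefit in distraction blocks anyway.

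We should also ask whether waiting makes the variable bar predictable. With equally frequent onsets, its chance of appearing, given that it has not yet done so, rises from one quarter to one third to one half. That could narrow the difference at 2000 ms, but it remains below the fixed three quarters. Matching onsets also equates the time available for consolidation and recovery.

So, given that people learn and use the timings, we should expect modestly smaller reproduction errors with fixed timing in both distraction and interruption blocks. Tilt responses should also be faster, with no loss of accuracy. Interruption will probably hurt memory more than distraction overall, but it need not show a larger timing benefit. That pattern would support the idea that anticipating interference helps protect working memory, and your design can test it as planned.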